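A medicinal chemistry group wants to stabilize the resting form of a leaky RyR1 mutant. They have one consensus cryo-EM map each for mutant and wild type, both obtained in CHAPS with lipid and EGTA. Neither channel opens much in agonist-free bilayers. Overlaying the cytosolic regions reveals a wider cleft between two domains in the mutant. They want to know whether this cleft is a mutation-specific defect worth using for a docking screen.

**Question 1. What must be established before the cleft is attributed to the mutation?**

The group must establish that both maps show the same gating state. Omitting agonists does not ensure this. CHAPS with lipid can favor opening enough to make a sensitized mutant mostly open while wild type remains closed. The wider cleft could therefore be a normal feature of open channels. A compound chosen to fit it might stabilize opening, which would defeat the project's purpose.

They should inspect the inner helices and measure the gate radius in each map. The cytosolic region cannot settle the matter, because an intermediate conformation there can accompany an open pore.

**Question 2. How can they obtain the right comparison?**

They should first record both channels with 2 mM ATP at 40 nM free calcium, since resting recordings hide differences in sensitivity. Much higher mutant activity makes an open majority plausible.

Next, they should classify datasets with identical detergent, buffer, grid support and processing, checking that open fractions rank in the same order as stimulated activity. The micrographs needed are N/(p × f), where N is the particle target, p is usable particles per micrograph and f is the rarest desired state's fraction. A closed fraction of one tenth would demand ten times the images of an entirely closed sample, plus a margin for poorer mutant resolution.

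A usable closed class may never emerge. In that case, they can try calcium-free calmodulin in both samples to populate both states.

**Question 3. What would justify starting the screen?**

The cleft should still differ when closed mutant is compared with closed wild type under matching conditions. They should also compare open with open, although the largest mutation effects may lie in the minority closed class. If the difference vanishes in both comparisons, it reflects gating.

Not every mutant opens in CHAPS, and the detergent's role is probable rather than proven, so their own controls must decide. The particle fractions cannot tell them how much leak a drug must suppress in muscle.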